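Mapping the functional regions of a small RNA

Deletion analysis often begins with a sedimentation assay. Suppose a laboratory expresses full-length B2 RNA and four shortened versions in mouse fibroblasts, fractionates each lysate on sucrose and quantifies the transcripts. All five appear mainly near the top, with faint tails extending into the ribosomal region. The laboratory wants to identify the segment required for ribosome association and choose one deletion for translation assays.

Deletions can be ranked only once the assay retains the full-length RNA. Labile complexes dissociate during lysis and centrifugation, even after mild fixation, so binders and nonbinders may give the same profile.

First, treat cells expressing full-length RNA with 0, 0.5, 1, 2 and 3% formaldehyde for 10 minutes at room temperature. Quench with 100 mM glycine, wash, and sonicate on ice in detergent buffer, using five 10-second bursts at about 30% output. Sonication opens the toughened cells and leaves fixed polysomes detectable.

Calculate retention as the signal at 40S and heavier divided by the gradient total. Adopt the dose at which retention levels off, or the highest that allows efficient lysis. Broadened peaks are an acceptable cost. About 2% may be needed, although that value has been established for only one RNA and cell line.

Then compare all constructs at the chosen dose. Because fixation can trap bystanders, verify that eIF3 remains concentrated at 40S, and confirm the selected deletion's defect by an unfixed aptamer pull-down with full-length and aptamer-only controls.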